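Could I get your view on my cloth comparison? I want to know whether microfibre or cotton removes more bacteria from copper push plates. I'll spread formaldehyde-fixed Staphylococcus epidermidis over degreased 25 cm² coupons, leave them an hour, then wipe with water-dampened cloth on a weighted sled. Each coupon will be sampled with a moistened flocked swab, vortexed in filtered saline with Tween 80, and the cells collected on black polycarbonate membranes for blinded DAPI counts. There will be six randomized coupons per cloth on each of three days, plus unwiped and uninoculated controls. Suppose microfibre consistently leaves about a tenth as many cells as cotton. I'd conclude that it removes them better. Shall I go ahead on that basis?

Copper kills bacteria on contact, so fewer recovered cells would ordinarily be ambiguous between killing and removal, especially if the cloths left different amounts of moisture. Here the cells are already fixed and are counted microscopically, so differences in survival cannot produce the result.

Copper might still damage DNA or weaken DAPI staining, making cells that remain look as though they had been removed. However, both groups share the same hour of contact, fixation helps preserve the cells, and suspension and filtration remove much of the dissolved copper before counting. Severe signal loss would show as faint or scarce cells from the unwiped coupons. To explain the comparison, a brief wipe with plain water would have to cause about tenfold more staining loss with one cloth, which is implausible.

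Swabbing is another unseen step, since it samples only the cells that can be lifted. Microfibre might press cells into scratches or leave them less recoverable. Yet the sled standardizes load, coupons are randomized, and both groups receive the same moist flocked swab and detergent-assisted release. A modest recovery difference is conceivable, but one large enough to account for the whole effect is unlikely.

Cotton could also inflate its count by shedding fluorescent lint, particularly if it contains optical brighteners. Fibres are generally easy to distinguish from uniform cocci about a micrometre across, though, and the uninoculated controls indicate general background. Staphylococcal clumping adds counting noise, but is unlikely to favour one cloth so strongly on three separate days.

Go ahead as planned. A consistent tenfold difference would support, with fairly high confidence, the conclusion that this microfibre removes the deposited cells from copper better than this cotton under the tested wiping conditions. The risk that an artefact reverses that ranking is small, although the margin measured with fixed cells need not be identical for live contamination.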